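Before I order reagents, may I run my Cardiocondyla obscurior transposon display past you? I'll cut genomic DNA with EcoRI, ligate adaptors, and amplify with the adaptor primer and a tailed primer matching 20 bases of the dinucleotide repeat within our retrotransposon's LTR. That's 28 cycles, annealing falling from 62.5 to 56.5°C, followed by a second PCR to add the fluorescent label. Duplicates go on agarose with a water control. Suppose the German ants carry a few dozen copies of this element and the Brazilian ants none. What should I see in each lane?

The specificity has to come from the transposon primer, because every ligated fragment carries the adaptor. Yours matches 20 bases of a dinucleotide repeat, so would it recognise only the LTR? No, it is effectively a microsatellite primer. Ant genomes are rich in these repeats, and I would roughly expect hundreds to thousands of matching tracts against your few dozen elements. Touchdown cannot reject perfect matches, and the second PCR will label those products too. If the repeat is AT or GC, self-pairing could instead spoil amplification altogether.

Before ordering, move the primer to nonrepetitive LTR sequence, facing outwards, and check it against both populations' genomes.

As designed, you won't get German bands beside empty Brazilian lanes. Expect a smear or crowded bands in both, largely shared and broadly similar between duplicates, with the real transposon products buried in the German lanes. Any differences could simply be microsatellite or EcoRI site polymorphisms. The water lane should be blank apart from possible primer dimer.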